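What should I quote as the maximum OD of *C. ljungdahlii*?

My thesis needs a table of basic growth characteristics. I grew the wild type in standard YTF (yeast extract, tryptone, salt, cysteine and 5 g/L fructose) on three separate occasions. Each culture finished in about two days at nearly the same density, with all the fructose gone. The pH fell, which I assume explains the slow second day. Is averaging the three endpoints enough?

That average would probably measure your medium's iron supply. Standard YTF is iron-limited for this organism, and starved cells still finish their fructose, reproducibly, while making little biomass. Split one preculture between plain YTF and YTF with 20 µM iron(II), which is 5.6 mg/L iron(II) sulfate heptahydrate. Measure sugar and OD frequently. Before blaming pH, look for a flat consumption rate with sugar remaining, and see whether iron removes it. Expect roughly half the batch time and over half again as much biomass, although ingredient lots may differ. Quote the values from cultures without that plateau.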